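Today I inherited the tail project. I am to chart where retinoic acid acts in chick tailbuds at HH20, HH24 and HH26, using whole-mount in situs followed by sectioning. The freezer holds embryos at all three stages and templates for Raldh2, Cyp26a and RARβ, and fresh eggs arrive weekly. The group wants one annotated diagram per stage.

I need a template we lack, Crabp2. RARβ would leave my HH24 diagram nearly blank, because it responds poorly in that tailbud despite ongoing signalling. Crabp2 carries DR1/DR2 response elements instead of DR5, a plausible but unproven reason why it does better.

I'll transcribe an antisense probe from the coding region, about 414 bases plus short flanks, after checking that the clone isn't Crabp1. Raldh2 and Cyp26a on siblings will locate synthesis and breakdown.

Medial sagittal, lateral sagittal and transverse sections will let me score mesoderm progenitors apart from the neural and notochord portions of the chordoneural hinge. I expect progenitor staining at HH20, spread into the neural hinge by HH24, and a few positive distal notochord cells by HH26.

That expectation rests on limited, qualitative evidence, and a bright trunk cannot vouch for the tail. So I'll give HH20 tailbud explants 24 hours in 5 µM RAR and RXR antagonists, developing their stain alongside vehicle controls. Only if Crabp2 fades will I label my diagrams as retinoic acid activity.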